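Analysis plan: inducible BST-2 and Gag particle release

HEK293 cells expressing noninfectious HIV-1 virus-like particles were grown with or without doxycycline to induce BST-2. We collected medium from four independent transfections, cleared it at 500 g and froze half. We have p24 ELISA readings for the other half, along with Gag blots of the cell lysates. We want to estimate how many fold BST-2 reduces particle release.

We will treat the cleared-medium ratio as a probable lower bound. Tethering retains particles but need not retain free p24, which may dominate induced samples, so a roughly fivefold difference could conceal twentyfold or more. Laboratories' findings vary, so we will check our own samples.

We will save input aliquots, spin equal volumes at 23,000 g for three hours, and confirm that pellet and supernatant p24 amounts sum to the input. Our endpoint will be uninduced pellet p24 divided by induced pellet p24, each normalized to cellular Gag.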